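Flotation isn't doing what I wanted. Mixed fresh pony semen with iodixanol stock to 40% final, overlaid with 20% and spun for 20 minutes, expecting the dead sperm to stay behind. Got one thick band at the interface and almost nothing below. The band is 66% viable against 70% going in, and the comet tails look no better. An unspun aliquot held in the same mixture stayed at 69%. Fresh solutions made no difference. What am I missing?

Your layers most likely bracket both live and dead sperm. The 40% load is about 1.21 g/mL, so both float, and the 20% is about 1.11, so both stop beneath it. Your unspun control argues against toxicity.

You need a density between the two populations. In stallions that is about 30% (1.16 g/mL), where most intact sperm rise while dead and DNA-fragmented ones tend to sink:

1. Extend semen 1:1, then mix 1:1 with 60% stock to give 30%. Layer 2 mL of 40% as a cushion, 2 mL of this mixture, then 2 mL of 20% in isotonic medium.
2. Spin at about 1,000 g for 20 minutes at room temperature in a swinging bucket, brake off.
3. Harvest the 20/30 interface, avoiding the malformed sperm at the surface and the damaged ones on the cushion.
4. Count and stain every fraction the first time, since the best density may differ for your pony. If separation is poor, try extra steps of 27 and 24%.

Keep to roughly 100 million sperm per 15 mL tube initially, since crowded bands trap dead cells. Wash the best fraction, and save the comets until viability improves, remembering that live sperm can also carry damaged DNA.

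If every fraction has similar viability, this pony's live and dead sperm overlap too much in density. Switch to a single layer of equine silica colloid such as Androcoll-E or EquiPure, at 300 g for 20 minutes, and collect the pellet. Swim-up also works if you need few cells.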